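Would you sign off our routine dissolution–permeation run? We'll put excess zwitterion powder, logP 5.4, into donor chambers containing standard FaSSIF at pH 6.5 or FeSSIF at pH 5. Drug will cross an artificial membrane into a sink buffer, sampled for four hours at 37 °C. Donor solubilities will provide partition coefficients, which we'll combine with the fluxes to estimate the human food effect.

Your estimate compares two simplified environments in place of two real ones. It's tempting to assume that something left out of both will cancel, but that only works if it changes both by the same factor. Otherwise the comparison itself is distorted.

Both donor fluids lack fatty acids, whose effects can be quite unequal. With a lipophilic zwitterion, oleic acid can reduce fasted solubility to about half, while the fed response can be a fall or a rise depending on pH. Your coefficients could therefore credit the fasted gut with too much dissolved drug, and predict too little gain from a meal. I can't say that your fluxes will shift likewise. The evidence concerns one compound's solubility and modelling, and membrane flux needn't follow total dissolved concentration.

Before running, add matching donors with oleic acid and cholesterol. Use 0.53 and 0.027 mg/mL in the fasted medium and 6.5 and 0.72 mg/mL in the fed, combining ethanolic stocks, evaporating and redispersing in buffer. Confirm that the membrane tolerates them, and include both fed media at pH 6.5 and 7 as well. Measure solubility and flux in each, then fit the standard and supplemented pairs separately. If the food-effect estimates disagree, report both until fasted human exposure can decide between them.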